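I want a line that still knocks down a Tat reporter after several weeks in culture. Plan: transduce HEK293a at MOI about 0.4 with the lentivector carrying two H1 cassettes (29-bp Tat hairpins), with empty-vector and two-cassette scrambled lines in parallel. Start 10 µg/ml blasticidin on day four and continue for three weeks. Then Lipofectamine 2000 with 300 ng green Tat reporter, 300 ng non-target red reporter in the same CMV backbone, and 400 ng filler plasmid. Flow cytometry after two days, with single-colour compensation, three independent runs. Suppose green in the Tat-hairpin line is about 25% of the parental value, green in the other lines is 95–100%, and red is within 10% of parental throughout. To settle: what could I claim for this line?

Your cells will have been through integration, three weeks of blasticidin and continuous hairpin production before they meet the reporter. Any of these might reduce plasmid uptake or expression generally, including a stress response to 29-bp duplexes. To explain your result, though, that effect would have to be fourfold and confined to green. The empty-vector and scrambled lines share that history and stay at 95–100%, while red, in the same backbone and the same cells, moves by no more than 10%. General suppression therefore doesn't explain it.

Earlier, during reverse transcription, the repeated H1 sequences could recombine and delete a cassette. Most survivors at this MOI carry one provirus, so some may be resistant while expressing only one hairpin, or may later silence expression. That could contribute to the remaining green, but it cannot create knockdown. You are also challenging the cells with fresh reporter after selection, so your measurement already includes whatever they have lost by then.

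You could claim that this polyclonal line gives about 75% sequence-specific knockdown of the Tat reporter nearly four weeks after transduction, including three weeks under selection. Normalising to red would put it at roughly 72–77%. That meets your aim. It doesn't establish that both cassettes are intact and active in every cell, or that knockdown persists without blasticidin, but your claim needs neither.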